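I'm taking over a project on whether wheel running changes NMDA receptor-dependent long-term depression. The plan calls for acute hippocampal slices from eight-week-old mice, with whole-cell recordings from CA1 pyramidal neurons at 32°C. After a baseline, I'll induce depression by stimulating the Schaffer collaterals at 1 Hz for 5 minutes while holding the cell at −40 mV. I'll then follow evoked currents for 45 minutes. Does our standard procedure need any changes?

The age, the cell type and the mention of NMDA receptors remind me of a hazard. When NMDA itself is added to the bath, even at 20 µM for 3 minutes, some neurons in slices like these never regain their resting potential. For that experiment I would follow the drug straight away with the antagonist APV, in a solution with 1.3 mM magnesium and 1 mM ascorbate.

But my induction is electrical. The receptors are activated by brief releases of glutamate at the stimulated synapses, and the depolarization is a command that I set and remove. The slice never receives an NMDA pulse, so there is no such pulse to recover from and nothing for an antagonist to terminate.

I'll use our normal artificial cerebrospinal fluid, collect a stable baseline, deliver the train and return to the baseline holding potential and test frequency. I'll monitor access resistance, apply the same exclusion rules to runners and sedentary mice, and note exclusions as always. The standard procedure goes ahead unchanged.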